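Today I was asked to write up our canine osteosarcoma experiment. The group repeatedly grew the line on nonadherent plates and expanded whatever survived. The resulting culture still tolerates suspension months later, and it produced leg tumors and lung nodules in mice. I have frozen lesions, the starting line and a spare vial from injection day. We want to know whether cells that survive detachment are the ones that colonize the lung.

I should measure the selected cells' share of that spare vial and of every lesion before crediting them with anything. Ordinary cells may have survived the plates too. They could persist without erasing the culture's phenotype, then take over in the mouse, so counting nodules cannot answer our question.

I will compare the vial with the starting line by DNA-content cytometry, sort any distinct peaks and profile their copy number. Since these are dog cells, I will use normal dog lymphocytes as my diploid reference and check with mouse tissue whether host nuclei can be separated. If they overlap, I need a species-specific assay.

For each sample, I will divide the selected population's count by all canine tumor nuclei. A distinguishing copy-number change will provide a second check, in case ploidy has shifted.

If the nodules contain only parental-like cells, I will attribute them to those cells, leaving open what purified survivors could do. If no marker works, I can write only that the culture metastasized and the responsible cells are unknown.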